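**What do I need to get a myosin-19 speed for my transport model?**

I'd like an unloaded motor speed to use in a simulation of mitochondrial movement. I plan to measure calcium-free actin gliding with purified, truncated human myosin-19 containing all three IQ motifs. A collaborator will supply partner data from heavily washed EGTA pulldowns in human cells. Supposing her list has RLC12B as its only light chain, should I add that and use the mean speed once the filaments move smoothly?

Her list will come from proteins that stay on the beads through repeated washing, and it can omit something the motor needs. With this construct it omits calmodulin, which is required for full speed even in EGTA.

Your plan would look convincing, because extra RLC12B makes gliding uniform. It barely improves speed, though, so your model would inherit a value far too low. Calmodulin roughly triples the unsupplemented speed.

Ask her for paired pulldowns in 1 mM EGTA and 1 mM calcium, with a construct missing the IQ motifs as the control in each. Take candidates from either list. Calcium brings up calmodulin as well as RLC12B, but keep it out of your flow cells, where it slows the motor.

Make the protein by coexpressing both chains and adding calmodulin during purification. It will still need calmodulin in the assay. Resist adding RLC12B there too, since it lowers the speed, possibly by competing for calmodulin's sites. Give your simulation the speed measured in EGTA with 4 µM calmodulin as the sole added light chain.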